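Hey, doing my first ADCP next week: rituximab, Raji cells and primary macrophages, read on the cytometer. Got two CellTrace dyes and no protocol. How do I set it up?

Label each cell type with a different dye, co-culture for two hours, and measure the percentage of macrophages that acquire the Raji dye.

- Start the macrophages now, as monocytes need six or seven days in 50 ng/ml M-CSF.
- The day before, label them with 1 µM CellTrace in PBS for 20 minutes at 37°C, quench with medium, and seed 50,000 per well in a 96-well plate. Label Raji the same way on the day.
- Coat Raji for 20 minutes with rituximab, using tenfold dilutions from 10 to 0.001 µg/ml, then add 100,000 per well in triplicate. Use heat-inactivated serum to avoid complement lysis.
- After two hours at 37°C, detach with Accutase, add a viability dye, and keep cold in buffer with 2 mM EDTA.
- Gate live macrophages, keeping the singlet gate generous because fed cells are larger.

Include no antibody, human IgG1 isotype and single-colour controls. A rituximab well with cytochalasin D shows how much signal is just attachment. Better still, stain for CD19 after harvest, since attached Raji stain and engulfed ones don't.

If your macrophages are hard to lift, run the co-culture in ultra-low-attachment plates. Plan on three donors eventually, because responses vary considerably.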